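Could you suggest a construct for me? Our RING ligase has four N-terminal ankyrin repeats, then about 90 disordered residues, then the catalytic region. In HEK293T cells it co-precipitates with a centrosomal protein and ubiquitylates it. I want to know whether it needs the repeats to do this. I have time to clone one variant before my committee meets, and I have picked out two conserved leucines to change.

Use that one construct to delete all four repeats. Cut at the edge of their predicted fold and keep the entire disordered stretch, which may help bind the substrate. Repeats with mutated leucines could misfold or obstruct a ligase that would work without them.

Measure binding and ubiquitylation separately, alongside wild type, empty vector and an inactive RING mutant. If both persist at comparable expression, the repeats are dispensable under these conditions. If either disappears, try another boundary and check self-ubiquitylation before telling your committee that they are required.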